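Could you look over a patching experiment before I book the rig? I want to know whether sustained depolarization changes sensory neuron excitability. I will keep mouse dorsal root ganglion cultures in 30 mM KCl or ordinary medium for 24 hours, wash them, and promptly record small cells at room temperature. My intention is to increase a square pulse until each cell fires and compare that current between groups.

Book enough time to go beyond that first spike. These neurons lose excitability after KCl, but the current you propose to measure, step rheobase, often fails to show it. The loss appears with gradually rising current and with strong stimulation.

Hold every treated and control cell at −60 mV. Run a series of 1 s ramps and a series of 1 s steps, each increasing by 10 pA to a maximum of 1 nA. Count action potentials at step rheobase and at double, triple and quadruple that current. Treated cells fall behind at the last two levels.

Above all, keep the cells that never fire on a ramp. Expect roughly half your treated cells to behave this way. Verify that a step makes them spike, and give their proportion in each group. Compare the smallest effective ramp with these cells entered as 1 nA, stating that the size of the difference depends on that cap. Then compare responders alone.

Use this sequence from your first coverslip onward.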